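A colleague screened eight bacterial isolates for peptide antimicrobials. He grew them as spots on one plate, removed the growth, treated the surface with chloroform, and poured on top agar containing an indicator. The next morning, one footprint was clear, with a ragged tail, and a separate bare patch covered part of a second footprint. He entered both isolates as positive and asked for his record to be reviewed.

Most people would begin by crediting whichever isolate lies under each clearing. However, pouring can apparently sweep a poorly diffusing peptide across the surface, so one producer could explain the footprint, tail, and distant patch. All three may be real inhibition, but location cannot establish whose it is. He should mark the second isolate unresolved and retest each candidate on its own plate, alongside a plate without any producer. If the source remains doubtful, he should test all eight. An isolate counts when it inhibits again alone, whatever shape the clearing takes.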